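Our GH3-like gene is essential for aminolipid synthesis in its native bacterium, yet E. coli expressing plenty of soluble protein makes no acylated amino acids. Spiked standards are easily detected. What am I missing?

My best bet is that E. coli lacks a substrate, so test the enzyme in supplemented lysate. Your spikes largely clear the detection method, provided they went in before extraction.

GH3 enzymes typically activate a free carboxylic acid with ATP, and can be active yet make nothing detectable in cells. Scarce free fatty acid is a plausible but unproven reason. The amine may be scarce too. You can feed it at 1 to 5 mM, but feeding the acid may not help, because E. coli converts it to acyl-CoA.

Incubate lysate for an hour at 30°C and pH 8 with 5 mM ATP, 10 mM magnesium chloride, about 1 mM amino acid and 10 mM fatty acid sonicated in Triton X-100 (0.05% final). Try palmitate and the native lipid's acid separately, since a 3-hydroxy acid can give a far weaker signal. Compare with empty vector and no-ATP controls by LC-MS.

If that's blank, a partner may be missing. If neighbouring genes encode an acyltransferase, hydrolase or carrier protein, coexpress the cluster. Your method may also miss an intermediate, so compare induced and empty vector cultures by untargeted LC-MS, including the medium and aqueous phase. Soluble protein can also be inactive, so try 18°C expression, move the tag and check the start codon.

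Then add your lysate to lysate of the native knockout, with the same supplements and labelled amino acid. Run each alone, with wild-type lysate as the positive control. Rescue shows that your protein works. If boiled, protein-free knockout extract also supports activity, you're missing a small molecule. If nothing rescues, complement the knockout with your tagged gene, which checks both the tag and polar effects.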